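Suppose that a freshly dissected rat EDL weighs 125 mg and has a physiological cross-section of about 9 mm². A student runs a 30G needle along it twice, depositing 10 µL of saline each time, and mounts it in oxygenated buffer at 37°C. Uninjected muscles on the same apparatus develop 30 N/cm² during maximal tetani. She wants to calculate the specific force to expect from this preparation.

Tetanic force sums the contributions of working fibers, so F = F₀(1 − d), where d is the fraction disabled. Two needle cross-sections total about 0.15 mm², suggesting d ≈ 0.02. However, EDL fibers are short and oblique, so lengthwise tracks cross many, and each puncture may disable an entire fiber. This explanation is untested, but the practical loss is nearer 0.3, with no detectable contribution from the saline.

Hence F ≈ 0.7 × 30 = 21 N/cm². Calibrate this provisional coefficient by comparing untreated, needle-only and saline muscles at 100–200 Hz, where the deficit shows.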